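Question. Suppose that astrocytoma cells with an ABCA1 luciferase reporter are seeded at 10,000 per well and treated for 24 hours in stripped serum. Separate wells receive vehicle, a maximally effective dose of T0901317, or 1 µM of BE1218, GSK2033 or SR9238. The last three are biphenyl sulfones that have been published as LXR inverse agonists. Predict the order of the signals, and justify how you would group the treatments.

Model answer. The question offers a pharmacological name and a common skeleton as grounds for a prediction, but neither is a measurement at this promoter. A nuclear receptor's output depends on the proteins that assemble on it. Similar ligands probably favour different assemblies, so members of one series can lie on either side of baseline.

Placing all three sulfones below vehicle would therefore be unsafe, and a correctly treated well that rose might be rejected as a pipetting error. Which member rises cannot be deduced from the description. It has to be known or measured.

The expected order is T0901317, then BE1218, then vehicle, with GSK2033 and SR9238 below it. BE1218 behaves as a partial agonist here, although the evidence is confined to tumour lines and is at odds with earlier reports.

Groups should follow concentration-response curves in these cells. Subtract vehicle from each signal, divide by the T0901317 maximum minus vehicle, and multiply by 100. At the working concentration, positive scores identify inducers and negative scores identify suppressors. SRC1 recruitment to LXRβ, measured by TR-FRET, provides corroboration. BE1218 recruits SRC1 fully yet induces only partly, so its place as an intermediate inducer must come from the cellular response.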